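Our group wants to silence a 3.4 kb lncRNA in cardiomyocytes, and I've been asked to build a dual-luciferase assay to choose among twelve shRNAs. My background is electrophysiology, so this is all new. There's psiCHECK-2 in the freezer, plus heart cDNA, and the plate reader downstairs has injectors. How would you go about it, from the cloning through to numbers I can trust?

I would clone the lncRNA in pieces behind Renilla in psiCHECK-2, screen in HEK293T, and confirm the best three or four in cardiomyocytes. An effective shRNA lowers Renilla, while firefly on the same plasmid corrects for transfection.

First check where your RNA lives, by fractionation and qPCR or by RNA FISH. If it is mainly nuclear, shRNAs can score well on the reporter yet miss the real transcript, and antisense gapmers or CRISPRi are better choices.

- Amplify the cardiac isoform as pieces of about 400 to 650 bp, skipping regions without target sites, because long inserts can weaken the signal or be spliced or truncated. Behind GFP they can also understate knockdown, especially at distant sites. That may not hold for Renilla, so check by overlapping pieces to share a target and comparing its scores. If amplification is difficult, order synthetic fragments.
- Clone them separately in the sense orientation between XhoI and NotI, checking for internal sites first, and sequence them. No reading frame is needed, since they follow the stop codon.
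- Transfect cells at about 70% confluence in 96-well plates with 10 ng of the matching reporter and 90 ng of shRNA plasmid per well. Use triplicates on three separate days.
- Include a non-targeting shRNA on every reporter, an anti-Renilla shRNA, and untransfected wells for background. Also test each hairpin on empty psiCHECK-2 to catch nonspecific effects.
- At 48 hours, lyse in 20 µl of passive lysis buffer for 15 minutes and transfer 10 µl to a white plate. Using a dual-luciferase kit at room temperature, inject 50 µl of firefly reagent and read, then 50 µl of Renilla reagent and read. A 2 second delay and 10 second integration are standard.

Subtract background, divide Renilla by firefly, and normalise to the non-targeting control on the same reporter, treating each day as one replicate. Look for unsaturated signals at least 100 times background, triplicates within about 15%, and at least 80% knockdown with anti-Renilla. Rinse the injectors thoroughly, because traces of Renilla reagent quench firefly.

Deliver the winners to cardiomyocytes by AAV, adenovirus or lentivirus, check the lncRNA by qPCR, and keep two independent hairpins for your experiments.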